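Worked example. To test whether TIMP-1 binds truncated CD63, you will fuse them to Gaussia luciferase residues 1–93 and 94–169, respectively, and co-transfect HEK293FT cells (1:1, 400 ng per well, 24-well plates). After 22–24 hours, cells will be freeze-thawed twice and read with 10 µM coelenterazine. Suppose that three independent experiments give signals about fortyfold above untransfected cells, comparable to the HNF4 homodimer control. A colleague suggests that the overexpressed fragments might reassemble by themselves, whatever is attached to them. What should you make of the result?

Untransfected cells measure only substrate autoluminescence and instrument background, so the fortyfold figure alone cannot exclude self-assembly. The question is whether unaided assembly could plausibly match a true dimer.

As a rough estimate, a million copies in a two-picolitre cell gives about 1 µM, somewhat higher within membrane compartments. Lysis dilutes soluble protein at least a hundredfold, towards 10 nM. Partners with nanomolar to submicromolar affinity would associate substantially in cells. Fragments with an illustrative affinity of 100 µM would be about 1% paired, and less after dilution. This Gaussia split has low spontaneous complementation and is largely reversible, so chance encounters should not accumulate much overnight. Matching HNF4 would require unexpectedly strong fragment affinity, or far greater abundance or activity of these fusions.

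Substrate depletion is unlikely to equalise the signals, since 10 µM coelenterazine greatly exceeds the enzyme concentration, although the decaying flash requires consistent timing.

The likeliest reading is that TIMP-1 associates with truncated CD63, with self-assembly contributing a minor background. Because HNF4 is nuclear, a similarly expressed, nonbinding membrane partner would best quantify that background. The result supports association in cells, without establishing direct contact or an affinity equal to that of HNF4.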